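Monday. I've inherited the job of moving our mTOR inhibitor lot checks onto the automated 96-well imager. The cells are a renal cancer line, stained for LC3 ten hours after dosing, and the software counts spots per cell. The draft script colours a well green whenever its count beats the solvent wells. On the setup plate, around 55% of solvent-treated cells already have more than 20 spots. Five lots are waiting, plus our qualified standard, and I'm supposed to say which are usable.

A quick run of that script could fail every active lot. The imager counts autophagosomes present at one moment, and that number is roughly the formation rate divided by the clearance rate constant. With 55% positive at rest, these cells may have high flux already. If the drug doubled formation but quadrupled clearance, I would see half as many spots despite greater throughput. Automation doesn't change that arithmetic.

I shouldn't simply reverse the rule, either. Evidence for a decrease is slim and concerns high doses, and dying cells or reduced formation could also lower the counts. Here is what I need to do.

1. I'll establish the direction with the qualified standard at our dose and ten hours, holding medium and subconfluent seeding constant. Everything else depends on this.
2. Each plate gets solvent, standard and test lots, all with and without 40 µM chloroquine. I'll track nuclear counts and viability, since the combination becomes toxic with time.
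3. After methanol fixation, I'll image at least 200 cells per condition and export the percentage above 20 spots.
4. From parallel cultures I'll blot LC3-II against actin and phospho-S6 against total S6. I'll judge S6 only without chloroquine, which can partly bring its phosphorylation back.
5. I'll take limits from standard-to-solvent ratios in at least three independent runs. Wells on one plate count as one run.
6. If the standard lowers LC3, green will mean that both LC3 measures are below solvent and in range, chloroquine prevents the decrease, and phospho-S6 is gone. Flat or raised LC3 will mean quarantine and retest. If the standard raises LC3, I'll build the limits around that rise.
7. I'll reject any plate where the standard fails or chloroquine alone produces no accumulation.

To claim increased formation, I'll need more LC3-II with drug plus chloroquine than with chloroquine alone, because the positive percentage will hit its ceiling. Ranking the lots by potency would take a separate phospho-S6 dilution series.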